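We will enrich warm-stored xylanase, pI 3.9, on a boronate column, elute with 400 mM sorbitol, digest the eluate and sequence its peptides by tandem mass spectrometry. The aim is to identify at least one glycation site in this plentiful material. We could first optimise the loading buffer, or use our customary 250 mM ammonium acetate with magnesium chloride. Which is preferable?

The second option accepts a concentrated medium untested, and ingredients in large excess can join in the chemistry, as the solvent pyridine does when it converts reactive sugars into unwanted salts. Here the buffer may well retain unglycated enzyme, possibly by reducing electrostatic repulsion. A percentage based on UV areas would read high, and would call for lowering the salt to about 100 mM, without magnesium, against an unstressed control.

That error requires binding to be counted as glycation. This protocol identifies a site by mass and fragmentation, and retaining unmodified protein cannot put sugar on a peptide. Take the customary route.

1. Load in the usual buffer and elute as drafted.
2. Desalt and digest the eluate.
3. Search for 162 Da additions and locate them from the fragment spectra.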